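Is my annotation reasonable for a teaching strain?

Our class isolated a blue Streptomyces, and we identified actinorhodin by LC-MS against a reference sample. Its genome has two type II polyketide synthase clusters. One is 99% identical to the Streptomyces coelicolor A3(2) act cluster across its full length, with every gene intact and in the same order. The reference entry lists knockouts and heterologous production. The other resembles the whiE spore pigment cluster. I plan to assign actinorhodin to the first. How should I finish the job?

Go ahead with your best match. Rankings become unreliable when several clusters match at moderate identity, especially against fragments or putative references. The producer can then score lower on every core gene and lack a hit to a structural relative. In that setting, a weaker match holding the distinctive tailoring genes should be the first hypothesis for the whole molecule.

Your match is nearly identical across a complete, experimentally verified cluster, which is strong evidence. You can finish in the ordinary way.

1. Record the reference accession, identity and coverage. List the ketosynthase, chain length factor, acyl carrier protein and tailoring genes, all of which your alignment already covers.

2. Assign the entire molecule to that cluster, stating that the assignment rests on homology and product identification. Label the other as a putative spore pigment cluster. Nothing suggests cooperation.

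That is enough for annotation. If the class wants experimental proof, continue with these steps.

3. Compare transcripts from both clusters in producing and nonproducing cultures. If expression is poor, overexpress the SARP activator ActII-ORF4 in several media, with an empty-vector control.

4. Inactivate the act ketosynthase or chain length factor. Check by LC-MS that actinorhodin is lost and that complementation brings it back.

5. Move the complete cluster into a host lacking its own act genes, with and without extra activator. A negative result may just mean poor expression and would not establish a need for the second cluster.

In those assays, watch for possible N-acetylcysteine adducts at the parent mass plus 163.03 Da, or plus 161.01 Da after oxidation. These derive from mycothiol and need no genes inside the cluster.

Laboratories have had mixed results using tailoring genes to settle ambiguous cases, so check that approach by knockout if a future isolate calls for it. For this isolate, submit the annotation you planned.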